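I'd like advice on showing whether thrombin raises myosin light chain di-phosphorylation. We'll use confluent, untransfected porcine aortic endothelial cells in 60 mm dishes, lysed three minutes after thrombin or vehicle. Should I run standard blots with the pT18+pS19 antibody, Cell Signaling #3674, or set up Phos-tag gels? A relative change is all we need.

Whenever one marker defines what you measure, ask whether your sample contains something else that it would count. In cold-exposed brown fat, the macrophage marker F4/80 also labels dendritic cells, which probably supply most of the division credited to macrophages.

Your antibody can overcount too. On blots of the S19A mutant, it detects light chain phosphorylated at T18 alone, so its name can't be trusted across mutants.

Your cells, however, make only their own light chain, whose singly phosphorylated form probably carries mostly pS19. In native lysates of these very cells, the antibody recognises just the di-phosphorylated band. Go with standard blots, normalise the signal to total light chain, and report the change from vehicle as a change in di-phosphorylation.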